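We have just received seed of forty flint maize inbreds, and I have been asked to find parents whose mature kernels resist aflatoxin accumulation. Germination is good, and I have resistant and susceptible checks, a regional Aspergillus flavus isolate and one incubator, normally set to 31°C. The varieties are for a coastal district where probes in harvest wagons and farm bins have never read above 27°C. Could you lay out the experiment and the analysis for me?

Your normal incubator setting will do. A single screen at 31°C becomes misleading when the crop is headed for hot harvests or stores, because kernel resistance can collapse around 35°C while the fungus goes on contaminating the grain. In those regions, every finalist needs a second, hotter test. Your wagons and bins go no higher than 27°C, so proceed with the standard assay.

1. Select intact, viable kernels of each inbred and both checks. Weigh 10 g into each flask and adjust to 25% moisture.
2. Inoculate all flasks alike with your regional isolate, following your laboratory's containment rules. Fit gas-permeable stoppers and incubate for five days at 31°C. Avoid lowering the setting to mimic the bins, since at around 25°C entries may all have too little toxin to rank.
3. Use at least three replicates in each of two runs, and randomise shelf positions.
4. Include killed kernels. Little toxin in these suggests that the fungus was suppressed, in which case clean living kernels would not demonstrate resistance.
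5. Record aflatoxin B1 and sporulation, as you cannot safely infer one from the other.
6. Verify that the susceptible check carries clearly more toxin than the resistant one. If it does not, troubleshoot the assay before selecting anything.
7. Compare inbreds on the log scale, allowing for run, and shortlist those with the lowest toxin means. Use spore counts to help settle close decisions.
8. Assay the shortlist separately after making a shallow cut over the embryo. Even a wound that leaves the kernel alive can remove its advantage, which matters if local shelling is rough.

Take the best lines forward as parents for this district. The assay describes harvested kernels, so arrange field trials if you also want to claim preharvest resistance.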